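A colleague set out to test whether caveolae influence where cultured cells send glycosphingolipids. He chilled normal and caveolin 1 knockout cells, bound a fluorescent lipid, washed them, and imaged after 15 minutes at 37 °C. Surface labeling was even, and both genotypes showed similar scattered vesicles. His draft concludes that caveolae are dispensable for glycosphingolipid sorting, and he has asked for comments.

The images make a useful control, but the conclusion goes beyond them. Only about 5% of caveolin sits on endosomes, and caveolae bud slowly, so a short pulse probably reports other pathways. Knockouts can look normal then and still missort lipid after hours of excess.

The missing experiment is sustained loading. He should incubate both genotypes with 5 µM albumin-complexed BODIPY-lactosylceramide or BODIPY-GM1 throughout 3 hours at 37 °C, then wash and chase for 1 hour at that temperature. Simply imaging his pulsed cells later adds no lipid and cannot be assumed equivalent.

He should add 20 nM LysoTracker Deep Red late in the chase, image live, and calculate the share of each cell's background-corrected BODIPY intensity in LysoTracker-positive structures. The expected contrast is a Golgi-like pool in normal cells and lysosomal puncta in knockouts. Thin-layer chromatography and a cathepsin substrate would help exclude altered metabolism or faulty lysosomes.

The evidence rests on immortalized mouse fibroblasts, and reports elsewhere conflict. He should therefore test several clones and restore caveolin 1 before concluding either way.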